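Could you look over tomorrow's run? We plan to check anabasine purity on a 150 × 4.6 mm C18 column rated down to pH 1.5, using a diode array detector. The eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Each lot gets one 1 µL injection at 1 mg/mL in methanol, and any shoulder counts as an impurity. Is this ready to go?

The acid won't harm your packing, which is rated well below the pH of this eluent. I would look instead at your reliance on a low concentration of counterion to hold a polar base, combined with a sample solvent that differs from the eluent. That pairing can make peak shape erratic even when the injected volume looks trivial. The mechanism hasn't been settled.

Nicotine under your conditions can give distorted, changing peaks from 1 µL of methanol, which is below 0.1% of the void volume. Anabasine is a close relative, so I suspect it too, though the evidence doesn't extend to it. With a single injection per lot, you could reject pure material over a shoulder that the method created.

Hold the lots until you've overlaid six injections as planned and six of the same load dissolved in mobile phase. If the solvent is responsible, only the methanol set should vary. In that case, dissolve the lots in mobile phase, and preferably move to 20 mM salt, allowing for longer retention. If both methanol and 5 mM must stay, try 0.5 µL, which steadies nicotine, and repeat the overlay before judging any lot.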